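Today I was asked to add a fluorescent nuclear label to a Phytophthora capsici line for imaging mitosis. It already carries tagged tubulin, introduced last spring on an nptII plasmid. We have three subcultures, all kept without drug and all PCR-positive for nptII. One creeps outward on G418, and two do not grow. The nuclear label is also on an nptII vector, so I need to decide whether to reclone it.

I may not need to reclone. In P. sojae, fresh nptII works beside a fully silent copy, so PCR cannot decide this. Partial silencing is what produces false positives, which rules out my creeping culture. I will require undetectable nptII transcript in the others, with actin and resistant-line RT-PCR controls. The evidence is thin and from another species, so I will also require that protoplasts without plasmid regenerate well on plain medium but give no colonies on G418. A culture that passes gets the existing vector. Otherwise, I will change markers.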